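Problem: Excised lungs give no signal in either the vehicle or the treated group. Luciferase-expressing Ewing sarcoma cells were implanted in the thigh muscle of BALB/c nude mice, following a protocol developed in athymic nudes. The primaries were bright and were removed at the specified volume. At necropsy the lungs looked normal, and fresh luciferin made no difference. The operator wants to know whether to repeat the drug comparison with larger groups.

The fraction of lungs that glow is metastasis incidence multiplied by detection sensitivity, which falls as lesions shrink. BALB/c nudes can have uniformly dark lungs while roughly half the controls harbor micrometastases. Larger groups will not solve this, and waiting longer may not either.

1. Fix every lung and make histology the primary endpoint. Read evenly spaced hematoxylin and eosin sections for incidence, focus count and size.
2. Confirm ambiguous foci with a human tumor marker. Recut negative blocks, tightening the spacing if more foci emerge.
3. If the lungs were discarded, pilot about ten untreated mice, ideally beside athymic nudes, resecting at matched volume.
4. Size any repeat on histological incidence. Distinguishing 60% from 20% requires about 23 evaluable mice per arm at 80% power and two-sided 5% significance.
5. If imaging is indispensable, return to the strain where it worked.

Support for this explanation is limited and varies between laboratories. Test it locally by calculating what proportion of histology-positive lungs gave a signal.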